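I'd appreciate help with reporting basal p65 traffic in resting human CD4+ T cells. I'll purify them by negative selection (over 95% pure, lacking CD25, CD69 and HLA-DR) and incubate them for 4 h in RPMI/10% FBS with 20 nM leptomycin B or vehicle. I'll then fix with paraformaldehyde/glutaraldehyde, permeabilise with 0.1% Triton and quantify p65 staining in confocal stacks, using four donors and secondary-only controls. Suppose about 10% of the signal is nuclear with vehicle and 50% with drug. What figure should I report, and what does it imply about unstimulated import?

Report that nuclear p65 rose from about 10% to 50% in 4 h, a gain of 40 percentage points (fivefold), with the spread across your four donors. This implies that p65 continually enters the nucleus without deliberate stimulation, and that CRM1-dependent export normally keeps it mostly cytoplasmic.

Could the serum be driving that entry? It would have to activate NF-κB appreciably, but ordinary 10% FBS does not normally do so in purified resting T cells. Both arms share it, and the low nuclear signal with vehicle fits quiescence. You can therefore call this basal shuttling. The gain measures net accumulation, so it is a minimum estimate of total import over that period.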